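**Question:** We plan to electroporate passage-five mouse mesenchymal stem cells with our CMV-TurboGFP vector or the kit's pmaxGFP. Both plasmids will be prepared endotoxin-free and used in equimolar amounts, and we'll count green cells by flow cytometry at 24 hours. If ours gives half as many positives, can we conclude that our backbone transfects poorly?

**Best answer:** Many people would blame endotoxin, but your preparations take care of that. I'd ask instead whether the two samples are equally easy to detect. When a second property feeds into a score, groups can separate on that property alone. Brain waves with intricate shapes look faster on a coarse electrode grid, probably through averaging, so even identical equipment can rank two conditions wrongly.

Your second property is brightness, because faint expressers vanish into autofluorescence and count as negative. A dimmer reporter could get a sound backbone rejected.

So no, you couldn't conclude that. Although the proteins are close relatives, replacing pmaxGFP's aggregating GFP with nonaggregating TurboGFP lowers both brightness and percent positive. Stable aggregates may be the reason, but that is unproven. Move your exact insert, including its translation start context, into the pmax backbone. Run all three plasmids at equal molarity on several days, gating on cells given a nonfluorescent plasmid. If the two TurboGFP vectors agree and both trail pmaxGFP, attribute the gap to the reporter insert.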